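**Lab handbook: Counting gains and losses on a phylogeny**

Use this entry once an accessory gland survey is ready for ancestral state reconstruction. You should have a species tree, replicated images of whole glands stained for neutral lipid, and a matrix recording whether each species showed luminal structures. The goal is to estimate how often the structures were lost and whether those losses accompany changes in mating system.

1. **Change every zero based only on intact glands to "?".** Some species' walls can exclude dye in every individual while relatives stain well. The reconstruction can turn such zeros into losses that never happened.
2. **Puncture and restain glands from those species.** This matters most because it bypasses the wall. Use LipidTox at 1:50 in PBS for an hour, and image retained contents near the hole. Include a punctured positive species to reveal handling damage.
3. **Repeat with LysoTracker Deep Red at 1:100 for an hour.** It is not lipid-specific, but guards against one dye failing.
4. **View the lumen by differential interference contrast.** This reveals globules regardless of staining, without identifying their composition.
5. **Recode the matrix.** Enter 1 for luminal structures that stain for neutral lipid. Enter 0 only when exposed contents fail with both dyes and no similar structures are visible. Keep "?" for conflicts or unavailable material, since neither demonstrates absence.
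6. **Run the reconstruction with "?" as missing data.** Any association with mating system then rests on tested absences.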